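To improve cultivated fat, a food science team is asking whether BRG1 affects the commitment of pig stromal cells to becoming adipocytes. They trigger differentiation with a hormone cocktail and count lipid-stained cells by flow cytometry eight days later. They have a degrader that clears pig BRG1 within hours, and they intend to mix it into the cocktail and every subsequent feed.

Lipid counts reflect commitment, which may begin as soon as hormones arrive. Loss of BRG1 function comes only after degradation time plus any chromatin lag. Simultaneous dosing therefore leaves the earliest hours untested and risks a false negative.

It follows that depletion must come first. Dose 24 hours early, confirm protein loss and unchanged precursor identity, then induce with continued treatment against vehicle. Shift start times with the end fixed, and separately shift washouts with pretreatment fixed. These series reveal the window, which is not established for pig cells.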